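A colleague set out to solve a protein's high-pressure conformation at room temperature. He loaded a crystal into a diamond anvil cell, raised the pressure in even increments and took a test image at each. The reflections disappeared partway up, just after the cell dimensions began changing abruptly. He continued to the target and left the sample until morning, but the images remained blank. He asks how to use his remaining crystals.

The usual instinct is to creep through the troublesome range or wait even longer at the top. Neither is known to work, and the better-supported move is to wait earlier. The abrupt change in cell dimensions suggests a conformational transition. Molecules rushed through it probably adopt different conformations, destroying the regular repeat before the lattice can switch as a whole.

He should stabilize a new crystal in the pressure medium and stop at roughly two-thirds of the pressure where the reflections vanished, within the range where volume declines linearly. It should stay there overnight, for 12–16 hours, and fainter diffraction is no reason to abandon it. After reading the pressure again, he can step up to the target and collect once pressure and cell dimensions stop drifting. This can double the accessible range.

The fraction and duration are starting guesses drawn from a single protein. If they fail, he should lengthen the wait or change its pressure with another crystal. Little benefit is likely if the protein unfolds or its new shape cannot pack.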